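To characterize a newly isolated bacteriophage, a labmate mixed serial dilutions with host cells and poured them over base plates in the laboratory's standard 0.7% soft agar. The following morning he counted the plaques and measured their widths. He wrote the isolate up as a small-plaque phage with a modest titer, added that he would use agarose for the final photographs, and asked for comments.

This description may attribute to the phage what the gel has caused. In 0.5–0.75% overlays, plaques can stay tiny and the apparent titer can fall severalfold. The planned change is unlikely to rescue it, because even dilute agarose can give fewer plaques than equally dilute agar, at half the width or less. Restricted movement through the stronger gel is the likely explanation, although that is an inference.

He should start again with 0.3% bacteriological agar on a 1.5% base. Since the evidence does not cover many phages, he should compare it with 0.2% and 0.5%, using duplicate plates in three independent repeats and changing nothing else. If the genome exceeds 200 kb, agarose at about 0.15% also deserves a place, as it can help jumbo phages.

The deciding step is to plot log titer against gel concentration, calculating titer as count/(milliliters plated × dilution). Where the curve flattens toward the soft end, he has the best recovery under his conditions. He should adopt the softest overlay there that sets reliably without merged plaques, and report its recipe with both measurements.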